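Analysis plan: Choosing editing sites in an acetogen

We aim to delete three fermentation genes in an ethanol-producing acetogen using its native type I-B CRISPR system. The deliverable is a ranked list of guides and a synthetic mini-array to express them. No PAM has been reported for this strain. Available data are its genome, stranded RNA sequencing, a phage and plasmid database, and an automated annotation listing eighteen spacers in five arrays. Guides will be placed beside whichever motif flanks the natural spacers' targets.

We will verify spacer boundaries before any search or guide selection. Annotation of short arrays can assign part of the repeat to every spacer. That would cost us real matches, could hide the PAM inside the apparent protospacer, and would put a truncated repeat into our construct.

After grouping arrays by repeat family and orienting them with the RNA data, we will align distinct spacers at each end and tabulate the commonest base's frequency per position. Any terminal run of several nearly invariant positions will be restored to the repeats, including the outermost copy. Internal repeats must then agree. We cannot predict whether this genome is affected, and complete repeats with variable spacer ends will stand.

We will add spacers overlooked between neighboring arrays, search targets outside CRISPR arrays, filter on full-length mismatches, and plot nonredundant ten-base flanks from the spacer-matching strand. A candidate PAM must directly adjoin the protospacer's 5′ end and draw on several independent spacers. Editing constructs will be ordered only after a plasmid interference assay confirms it.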